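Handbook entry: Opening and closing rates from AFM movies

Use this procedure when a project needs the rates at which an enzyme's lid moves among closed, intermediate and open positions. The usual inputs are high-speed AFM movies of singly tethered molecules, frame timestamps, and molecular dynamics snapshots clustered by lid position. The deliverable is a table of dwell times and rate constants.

1. Do not take labels from static template matching. Movement between scan lines frays the outline, which can dominate the fit even with the right tip and constrained tilt. Wrong labels create false transitions and shorten dwells.

2. Render clean and distorted image pairs, redrawing the pose around its initial value for every distorted line. Begin with Gaussian standard deviations of 0.9 nm sideways, 2.5° in tilt and 5° in-plane. Cover your roughest frames generously, because underestimating distortion costs accuracy.

3. Train a vision transformer on at least a million images, minimizing 100 × denoising mean squared error plus state cross-entropy, so that it learns to disregard frayed edges.

4. Test on distorted images from held-out trajectories and merge confused states, since confusion masquerades as kinetics.

5. Classify real frames before fitting orientation to their denoised versions, so that tilt cannot substitute for lid movement.

6. For dwells spanning many frames, estimate each rate as transitions from i to j divided by total time in i. Check rates independently, because experimental support is limited and switching within frames is not modeled.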